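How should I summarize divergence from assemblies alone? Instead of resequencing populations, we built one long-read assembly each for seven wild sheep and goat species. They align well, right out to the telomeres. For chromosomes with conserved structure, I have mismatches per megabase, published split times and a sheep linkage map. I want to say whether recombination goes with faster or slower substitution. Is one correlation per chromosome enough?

No. Those well-assembled ends may determine your answer. If they recombine heavily and diverge a few percent faster, the total can be positive even though the interior relationship is negative.

Use covariance, since a correlation's denominator increases with split time T:

Cov(divergence, r) ≈ Cov(ancestral diversity, r) + 2T·Cov(k, r).

Here r is recombination, assumed broadly conserved, and k is substitution rate.

See whether older pairs have increasingly upturned ends. If so, plot covariance against T for the complete chromosome and again for positions between 25% and 75% of its length. Test neighboring boundaries, resample matching blocks across pairs for uncertainty, and report both lines.

The interior line may actually descend below zero while the complete one climbs. That would fit purifying selection slowing substitution in higher-recombination windows, although trimming cannot exclude mutational causes. Examine exon density and GC too. To assess ancestral population size, borrow population data and ask whether your change greatly exceeds current diversity–recombination covariances.

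Reports from different labs conflict, so check which of your chromosomes behave this way.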